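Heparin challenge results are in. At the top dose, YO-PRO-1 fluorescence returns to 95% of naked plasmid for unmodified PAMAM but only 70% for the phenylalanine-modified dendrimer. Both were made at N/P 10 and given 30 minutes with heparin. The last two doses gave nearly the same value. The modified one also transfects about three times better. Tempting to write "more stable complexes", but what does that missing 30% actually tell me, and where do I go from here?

The missing 30% tells you that dye signal isn't restored, which doesn't yet mean that DNA remains bound. My best bet is a heparin-resistant fraction held by hydrophobic contacts, but the modified dendrimer could also be quenching or sequestering YO-PRO-1, or release could be slow. The plateau argues against simply needing more heparin.

First, mix dendrimer with top-dose heparin before adding plasmid and dye, and compare with plasmid, dye and heparin alone. A reading near 70% suggests interference, so normalise to that control. A reading near 100% supports real retention in preformed complexes.

On the same day, reread challenged complexes at two and four hours, since a continued rise means slow release. Also run both formulations on a post-stained agarose gel and quantify the free bands, because DNA in the wells stains poorly. Include heparin plus 0.1% SDS, where extra release would support a hydrophobic contribution. Keep SDS out of the plate assay, as it alters dye fluorescence.

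If the gel agrees, write "more resistant to heparin-induced dissociation" and report both the plateau and the half-maximal heparin dose. If it shows full release, drop the claim based on that plateau.

The threefold transfection gain could equally come from better uptake or endosomal escape, so compare uptake of labelled plasmid by flow cytometry before linking it to stability.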